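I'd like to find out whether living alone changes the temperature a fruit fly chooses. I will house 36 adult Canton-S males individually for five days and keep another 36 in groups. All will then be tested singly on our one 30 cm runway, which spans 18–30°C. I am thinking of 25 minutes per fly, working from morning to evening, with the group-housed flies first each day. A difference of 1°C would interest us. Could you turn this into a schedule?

Canton-S flies choose warmer temperatures as the day progresses, so your running order could make isolated flies look warmth-seeking even if housing does nothing. Long waits are what force such a long day. Ordinary adult Canton-S tested singly on a 30 cm gradient give much the same average at three minutes as at 10–20 minutes, so aim for short trials in one daily window. Isolation might alter how quickly your males settle, so begin by checking that.

1. Coat the runway's walls and ceiling with Fluon. Hold the room near 25°C and 50–65% humidity, with steady lighting.
2. Equilibrate the gradient for 10 minutes, verify the infrared thermometer against a contact probe, and recheck the gradient between flies.
3. Prepare about 12 extra males per housing condition. Read each at 3, 10 and 20 minutes in a single trial, varying the release point. Work only from 2:30 to 4:30 pm, which will take about five afternoons.
4. Compare the changes in each fly's readings, and in the gap between groups, with your 1°C target. If both hold steady, choose three minutes. If readings drift, use the time at which they level off, extending the trial if needed. If flies keep roaming, average several readings or track them.
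5. Stagger the start of housing so that every male has had five days of it on his test day.
6. For the main experiment, alternate isolated and group-housed males in the same afternoon window. Release one, wait the chosen time, record the temperature where he is, and retrieve him.

At three minutes plus one or two for handling, you can test 12 of each group per afternoon and finish in three days. If the check calls for longer trials, keep the window and book more afternoons.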